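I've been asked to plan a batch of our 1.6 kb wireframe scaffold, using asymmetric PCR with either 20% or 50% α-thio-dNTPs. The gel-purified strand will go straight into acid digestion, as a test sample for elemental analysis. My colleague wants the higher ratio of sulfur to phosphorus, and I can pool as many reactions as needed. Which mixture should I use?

My instinct is to take the larger dose, which is how people overshoot. Driving a preparation harder often damages some later stage on which the product depends.

With this scaffold, that stage is folding. Wireframes last best in serum at 15–20% substitution, about doubling their ten-hour survival. They assemble imperfectly at 35%, even with extra staples, and badly at 50%.

But this strand will never be folded, so that penalty has nothing to act on. Only synthesis and sulfur content matter, and 50% still gives around half the normal yield or more. I'll use 100 µM each of the normal and α-thio forms of every base, pool the reactions, and purify as usual.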